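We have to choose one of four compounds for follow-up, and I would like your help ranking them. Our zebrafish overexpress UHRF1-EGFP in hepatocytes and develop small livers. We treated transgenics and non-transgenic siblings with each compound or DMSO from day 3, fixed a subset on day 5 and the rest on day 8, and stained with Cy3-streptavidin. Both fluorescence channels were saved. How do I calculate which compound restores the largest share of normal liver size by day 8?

Your ranking depends most on which channel defines the transgenic liver. Streptavidin detects endogenous biotin, and UHRF1 livers lose this staining by about day 7 while remaining visible in green. Siblings keep it. Measured in red, your DMSO transgenics could seem to have no liver, and a compound that merely preserved staining could beat one that restored growth.

1. Confirm that EGFP survived fixation and any methanol treatment. If it is weak, stain retained larvae with anti-GFP. Do not bleach them with peroxide.
2. Overlay the left-side images for every treatment and note green tissue without Cy3. Good staining in siblings processed alongside makes technical failure unlikely. Keep the unstained transgenics, since they may make up your entire vehicle group.
3. Trace day 5 transgenic left lobes separately in each color, avoiding gut and yolk. For each, take d = ln(EGFP area / Cy3 area). The confidence interval for exp(mean d) must sit near one compared with the rescue you care about, and d should not change with size.
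4. If that holds, measure all transgenics by EGFP, including any whose staining a compound preserves, and measure siblings by Cy3. If it fails, obtain the comparison with siblings from histology or an independent liver reporter in both genotypes.
5. Using mean projected areas on day 8, calculate rescue = (treated transgenic − DMSO transgenic) / (DMSO sibling − DMSO transgenic). Bootstrap your independent replicates for intervals, and treat the ranking as unresolved where differences are uncertain. Check treated siblings for general effects on liver growth.
6. Section a few day 8 transgenics from the vehicle and leading compound groups. Evidence for exchanging the labels covers just one model at day 5, and silenced or dedifferentiated tissue can escape EGFP.

Choose your compound on the area rescue. List retained streptavidin staining in a separate column, since it may reflect preserved hepatocyte function, although that interpretation is unproven.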